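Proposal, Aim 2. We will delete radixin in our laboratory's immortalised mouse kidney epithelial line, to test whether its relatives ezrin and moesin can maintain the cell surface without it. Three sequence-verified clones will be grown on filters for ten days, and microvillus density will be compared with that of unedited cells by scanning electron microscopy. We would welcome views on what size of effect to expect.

Review. I can't estimate it yet, because the aim equates being unedited with having a complete protein family. Cultured lines express only some of their genes, and the consequence of a deletion depends on which were active to begin with.

Two opposite errors are possible. If radixin is silent here, expect no effect, which you would misread as successful compensation. If moesin is silent, the clones will be relying on ezrin alone, and a strong defect could exaggerate the need for radixin. I have no evidence of either in this line. However, normal stocks of human HAP1 cells can lack FASTKD2, one of six related proteins. Reports on that conflict, which itself argues for testing the cells in hand.

Please add RT-PCR and immunoblots for all three members before guide design, with an expressing line as a control for each. Use paralog-specific antibodies, since many recognise all three. If radixin is absent, choose another line. If a relative is absent, say so and restrict the claim, or restore it in both parent and knockout. Finally, measure all three again in the clones, where the remaining proteins may have increased or declined.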